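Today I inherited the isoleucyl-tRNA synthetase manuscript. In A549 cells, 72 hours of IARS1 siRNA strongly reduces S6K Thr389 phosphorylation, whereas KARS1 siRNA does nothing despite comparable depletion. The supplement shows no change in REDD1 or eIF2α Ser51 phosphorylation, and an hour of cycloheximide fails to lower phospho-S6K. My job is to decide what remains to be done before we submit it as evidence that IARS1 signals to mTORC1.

Nothing here tells me the translation rate. Synthesis can sink to about a third of normal during sustained depletion without moving either marker. That warning rests on little data, but abundance and phosphorylation blots cannot settle it for A549.

My first job is to label IARS1, KARS1 and non-targeting cultures at 72 hours with [³⁵S]methionine/cysteine, allowing two hours in full medium with serum. Blanks get a 30-minute pretreatment with 100 µM cycloheximide. I'll normalize acid-insoluble counts to protein, subtract the blank from everything, and divide by the non-targeting value. KARS1 is a persuasive comparison only if it slows synthesis as much. An mTOR knockdown will help estimate how much slowing could follow from weaker signaling.

Our one-hour drug control doesn't model three days. If there is a deficit, I need cycloheximide doses spanning it for 72 hours, in fresh medium daily, with lactimidomycin as confirmation. I'll report phospho-S6K, total S6K and the ratio. If the ratio falls, translation could explain our phenotype. Otherwise, both a signaling function and selective loss of a regulator stay open.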